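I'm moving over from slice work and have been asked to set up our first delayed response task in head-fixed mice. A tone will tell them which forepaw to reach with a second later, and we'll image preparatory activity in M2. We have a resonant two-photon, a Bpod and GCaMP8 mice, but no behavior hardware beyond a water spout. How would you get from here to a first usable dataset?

I'd get the behavior working first, and allow three to four months with six to eight mice.

1. Add head fixation, a body tube, a speaker, a lick sensor, infrared video and two paw rests on 100 g load cells with analog amplifiers. Touch sensors miss weight shifts, which can masquerade as preparation in M2. Bpod's analog input module can threshold the forces.
2. Implant a headbar and 3 mm window centered about 1.5 to 2 mm anterior and 1 mm lateral to bregma. Allow two weeks' recovery, then habituate and start approved water restriction.
3. Teach reaching for droplets by moving the spout beyond tongue range. Train both paws from the outset, since preferences harden quickly.
4. Introduce two tones, say 4 and 12 kHz, checking that they stand clear of your scanner's whine. Play that noise during training.
5. At 75% correct, add a go cue and grow the delay to one second in 100 ms steps, aborting on early lifts.
6. Image layer 2/3 at 920 nm and 30 Hz, aiming for 50 or more correct trials per side. Record frame clocks, Bpod events and forces on one DAQ.
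7. Run Suite2p and test delay selectivity on still trials, remembering that tone responses linger in calcium signals. Tiny movements can pass a stillness threshold, so try decoding the cued paw from force and video on those trials in each mouse. Where you can, selectivity may partly reflect movement, so check it in mice or sessions where you can't.

If paw choice stalls for two weeks, give each paw its own spout. Directional licking is the easier fallback if forelimbs aren't essential.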